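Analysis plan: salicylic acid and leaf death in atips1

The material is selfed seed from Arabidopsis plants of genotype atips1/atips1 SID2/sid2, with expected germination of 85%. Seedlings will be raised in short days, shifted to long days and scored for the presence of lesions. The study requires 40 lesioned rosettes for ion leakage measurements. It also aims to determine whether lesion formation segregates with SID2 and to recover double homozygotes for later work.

Dominance will be established before the main sowing. Although sid2 is ordinarily recessive, one copy can suppress atips1 lesions. Treating it as recessive would overstate about threefold both the supply of lesioned rosettes and the share of clean plants that are double homozygotes.

1. Genotyped heterozygotes will be induced alongside atips1 single mutants. An absence of lesions confined to the heterozygotes will be taken as provisional evidence of dominant suppression. This check is required because support is limited to one allele combination and may not extend to stronger induction.

2. The expected lesioned proportion will be p = a/4 + b/2 + c/4, with a, b and c denoting lesion frequencies in plants carrying zero, one and two sid2 alleles. The planning values are 1, 0 and 0, giving p = 0.25. They will be revised if heterozygotes develop lesions.

3. Population size must satisfy Np − 2√(Np(1−p)) ≥ 40 for approximately 97.5% assurance. N = 212 meets this condition, so 250 seeds will be sown.

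4. Families and single-mutant controls will share light intensity, photoperiod and age at induction, because plants shifted later develop fewer lesions. Ratios will be interpreted only where controls respond reliably.

5. Counts of lesioned and clean plants will be compared with both 3:1 and 1:3 by chi-square tests. Both classes will be genotyped, and heterozygote suppression will be evaluated before any surplus of clean plants is attributed to escape. Lesioned plants are predicted to be SID2/SID2.

6. Double homozygotes will be identified by genotype alone, since two thirds of clean plants are predicted to be heterozygous.

A salicylic acid threshold for cell death will be discussed only as a possible explanation, as segregation cannot establish it.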